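Is darkness always the same stimulus? Physiologists recording from primate retina may return to darkness to check for drift. Yet later responses to dim flashes can read high, probably because intervening light has eased a suppression in the circuit. Restoring a condition need not restore the tissue.

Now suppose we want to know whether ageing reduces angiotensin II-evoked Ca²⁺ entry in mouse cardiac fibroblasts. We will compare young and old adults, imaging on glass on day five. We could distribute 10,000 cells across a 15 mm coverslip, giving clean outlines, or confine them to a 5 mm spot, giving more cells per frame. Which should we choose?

These options give cells different pasts before an identical recording, and cells don't shed their past on the stage. Where the retina had earlier light, ours have days at either 60 or 500 cells/mm². You can't deduce the outcome from the retina, and the mechanism is unknown, but sparse fibroblasts turn myofibroblast-like, with weaker release and often no measurable entry. Two flat traces could persuade us that age makes no difference.

So choose the spot, aiming above roughly 300 cells/mm². Put 10,000 pre-plated cells in 10 µL on dry glass, keep them humid for one to two hours, and then top up gently. Count nuclei to confirm that both ages match, and measure small regions inside the touching cells.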